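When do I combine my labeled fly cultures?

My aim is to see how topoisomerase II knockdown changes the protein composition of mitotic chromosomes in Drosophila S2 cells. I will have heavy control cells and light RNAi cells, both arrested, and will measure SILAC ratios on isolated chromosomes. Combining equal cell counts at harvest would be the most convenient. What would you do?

Best answer: Histone ratios reflect how much chromatin each culture contributes, as well as its composition. In SMC2-depleted chicken DT40 cells, combining at harvest produces a false histone deficit, and H4 scaling alone cannot rescue the comparison. Whether fly cells behave similarly is not established, so run one harvest-mixed sample and read its core histones unnormalized. If they balance, keep your convenient design. If they shift together, purify separately, combine equal DNA, confirm that the histones match, and then divide every ratio by that of H4.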